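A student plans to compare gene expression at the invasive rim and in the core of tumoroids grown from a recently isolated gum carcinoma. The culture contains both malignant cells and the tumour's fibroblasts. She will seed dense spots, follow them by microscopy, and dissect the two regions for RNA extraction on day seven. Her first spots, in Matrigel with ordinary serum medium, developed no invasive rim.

Question 1. Should she add collagen I to produce a rim?

No. Her fibroblasts could contract and destroy that gel in around five days, crushing rim and core together before sampling.

Question 2. What should she use?

She should seed in Matrigel alone at 4 mg/mL and induce invasion with a 1:1 blend of fibroblast-conditioned medium and complete Endothelial Cell Growth Medium 2.

Question 3. What must she confirm before collecting RNA?

Because supporting evidence is scant, she needs a seven-day pilot showing outward invasion in an unretracted gel.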